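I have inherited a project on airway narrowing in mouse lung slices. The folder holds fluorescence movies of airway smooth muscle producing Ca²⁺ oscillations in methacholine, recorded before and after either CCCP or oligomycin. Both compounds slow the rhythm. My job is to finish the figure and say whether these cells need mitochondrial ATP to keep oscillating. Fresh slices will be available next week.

The customary argument is that two mitochondrial poisons with one outcome implicate ATP, but it assumes that oligomycin does nothing else. A blocked synthase keeps the respiratory chain reduced, favouring reactive oxygen species (ROS) that can quiet IP₃ receptor-driven spiking. CCCP could produce the same picture through depolarization.

I therefore need vehicle, 1 µM oligomycin for 20 minutes, and 1 µM CCCP, each with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. I will score inhibition as 1 − after/before and compare antioxidant groups directly, counting mice as replicates. I also need total ROS measurements, since a superoxide dye alone could miss a rise, and TMRE to confirm that only CCCP depolarizes.

If only the oligomycin slices are protected, ROS explain at least part of that drug's effect. Protection against both would suggest shared oxidation. If inhibition persists, I must confirm that ROS were controlled and then measure ATP.

The supporting evidence is arterial and other groups' findings vary, so my slices will have to show whether it applies to airways.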